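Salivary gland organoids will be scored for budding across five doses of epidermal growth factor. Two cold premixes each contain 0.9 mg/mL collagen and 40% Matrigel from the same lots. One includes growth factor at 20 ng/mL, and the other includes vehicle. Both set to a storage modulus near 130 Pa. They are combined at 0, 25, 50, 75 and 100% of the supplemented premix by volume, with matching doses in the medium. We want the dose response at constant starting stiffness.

Equally stiff gels can yield softer blends when one is dilute collagen and the other is Matrigel, because each network dilutes the other. These premixes have identical matrix contents, so every ratio retains 0.9 mg/mL collagen and 40% Matrigel. We will therefore treat starting stiffness as constant. Bud counts will be modelled against doses of 0, 5, 10, 15 and 20 ng/mL by negative binomial regression, accounting for well and organoid preparation. We will report ratios to vehicle with 95% confidence intervals and make no stiffness adjustment.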